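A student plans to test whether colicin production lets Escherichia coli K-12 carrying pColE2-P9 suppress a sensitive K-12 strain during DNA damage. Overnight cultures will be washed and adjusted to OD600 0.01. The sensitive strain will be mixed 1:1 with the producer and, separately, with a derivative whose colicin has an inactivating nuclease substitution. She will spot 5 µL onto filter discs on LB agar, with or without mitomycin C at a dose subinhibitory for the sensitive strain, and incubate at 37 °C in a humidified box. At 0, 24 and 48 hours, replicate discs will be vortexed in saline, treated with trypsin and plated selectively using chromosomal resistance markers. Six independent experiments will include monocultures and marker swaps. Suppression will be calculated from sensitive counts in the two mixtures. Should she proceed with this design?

Mitomycin C does several things on these discs, so we need to see whether the comparison isolates colicin activity. It stresses the sensitive strain, induces the colicin operon and causes induced producers to lyse, freeing space and nutrients. Against a plasmid-free competitor, those effects would be tangled with killing. Here the control carries a nuclease substitution, so it should retain the plasmid burden, immunity protein, induction and lysis. Any extra growth that active producers gain by killing their neighbours is part of the effect we want.

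Could the killing happen after sampling? Vortexing releases colicin into the saline, where it could kill sensitive cells only in the active mixture, so that error would not cancel. However, trypsin digests free and exposed colicin before plating. Cells that had already taken up toxin on the disc are legitimate casualties. The time-zero counts give a further, partial check, although later discs will hold much more toxin.

We might also worry that a subinhibitory dose is too weak to increase production, or that it behaves differently on a filter. The monocultures show whether the drug harms each strain in this format, and the inactive mixture receives the same exposure. Spontaneous colicin release might suppress the sensitive strain so strongly that mitomycin adds nothing measurable. That would limit a claim that damage enhances suppression, but she is asking whether suppression occurs during damage, and the drug-free plates would reveal the situation.

Finally, equal optical densities need not mean equal viable numbers, but she measures the starting counts. Washing removes most colicin carried over from overnight growth, marker swaps address marker costs, and chromosomal markers keep strain identity independent of the plasmid. Using sensitive counts also avoids a ratio distorted by producer lysis.

I am fairly confident that the risk of mistaking another effect for colicin-dependent suppression is low, because the design covers each plausible route. She should proceed as planned.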